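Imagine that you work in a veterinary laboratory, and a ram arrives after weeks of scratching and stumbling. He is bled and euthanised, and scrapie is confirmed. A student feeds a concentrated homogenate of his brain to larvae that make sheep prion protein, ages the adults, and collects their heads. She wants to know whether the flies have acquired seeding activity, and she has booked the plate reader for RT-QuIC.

Start by checking what the larvae ate, because that decides the readout. Had she fed them the ram's blood, their heads could test negative even as the flies lost climbing ability and died early, and she would need to judge by those effects against matched controls. But she fed them brain, which produces detectable seeding, so her booking stands. She should run replicate wells, include flies fed healthy brain, and use exposed flies lacking prion protein to check for carryover. Seeding confined to the exposed, expressing flies answers her question.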